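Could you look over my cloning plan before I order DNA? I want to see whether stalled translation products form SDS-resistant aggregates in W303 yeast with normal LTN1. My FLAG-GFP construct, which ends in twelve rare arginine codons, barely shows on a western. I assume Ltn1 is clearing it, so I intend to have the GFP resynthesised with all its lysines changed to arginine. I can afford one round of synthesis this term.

Spend the money on a different carrier. Your substitutions should permit CAT tailing, the addition of alanine and threonine by Rqc2, but lysine-free GFP accumulates poorly. With that stall, you are likely to get tails and no detectable aggregates in plain lysate.

Order HA-tagged Protein A ZZ, which tolerates losing its lysines. Substitute arginines using yeast-preferred codons, and check the tag and linkers too. FLAG contains lysines, so leave it out. Continue into a hammerhead ribozyme and in-frame GFP without a stop, so that ribosomes stall where the RNA cuts itself.

Also order a lysine-containing counterpart, plus a version of each with a stop before the ribozyme. Those two stop controls should give comparable bands.

Spin lysates for five minutes at roughly 1,000 g, as 16,000 g pellets aggregates. Boil in SDS and transfer the stacking gel too. Look for a slow smear well above the tailed monomer, both disappearing without RQC2.

The evidence is qualitative, and nobody should assume the carrier alone explains it, so adopt the ribozyme as well.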